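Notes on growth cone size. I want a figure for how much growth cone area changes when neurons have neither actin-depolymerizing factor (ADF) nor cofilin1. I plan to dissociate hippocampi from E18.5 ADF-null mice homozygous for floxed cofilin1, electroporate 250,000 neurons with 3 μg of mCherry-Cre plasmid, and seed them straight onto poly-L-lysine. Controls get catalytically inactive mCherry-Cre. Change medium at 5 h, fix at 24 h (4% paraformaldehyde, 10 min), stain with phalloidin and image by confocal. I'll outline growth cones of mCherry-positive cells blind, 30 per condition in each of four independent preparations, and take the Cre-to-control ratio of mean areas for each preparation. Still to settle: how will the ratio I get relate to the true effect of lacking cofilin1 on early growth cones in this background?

The ratio will understate the true effect, probably badly, and could sit near 1 even if losing both proteins greatly enlarges growth cones.

The reason is timing. Cre must be expressed and then recombine both alleles, which takes roughly half a day or more. Only then do the existing cofilin1 mRNA and protein start to run down. Cofilin1 is abundant and fairly stable, with a half-life probably of a day or longer, and neurons don't dilute it by dividing. Growth cones fixed at 24 h will therefore have formed with much of their cofilin1 present. The inactive Cre control and four preparations can't correct this, since every preparation shares the same lag.

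Change of plan: culture for two to three days after electroporation, then lift, replate and fix 24 h later, so that new growth cones form after depletion. Treat controls identically. Confirm loss of cofilin1 by immunostaining mCherry-positive cells at replating, and extend the first culture period if much remains.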